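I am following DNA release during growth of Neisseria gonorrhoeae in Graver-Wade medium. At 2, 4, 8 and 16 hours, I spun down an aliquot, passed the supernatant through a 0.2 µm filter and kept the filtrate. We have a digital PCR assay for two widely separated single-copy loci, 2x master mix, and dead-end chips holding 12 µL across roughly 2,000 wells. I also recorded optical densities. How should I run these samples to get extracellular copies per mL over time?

An ordinary premixed reaction suits these samples. With gonococci, the thing to ask is whether whole cells will meet the PCR reagents before partitioning. They can lyse there and inflate the apparent free DNA, which is why cell suspensions are loaded ahead of the mix. Your spin and filter removed the cells, so the reagents have nothing to break open and a separate addition would gain nothing.

1. Try undiluted, tenfold and hundredfold dilutions of the earliest and latest filtrates, going further if the chips saturate. Choose dilutions that leave plenty of both positive and negative wells.
2. For each chip, combine 6 µL of 2x master mix, 3 µL of diluted filtrate, and 3 µL of primers, probes and water. Scale up if your inlet needs extra volume.
3. Prepare a water blank and a blank of filtered, uninoculated medium in the same way.
4. Load each reaction in one pass, seal with oil and use the assay's established cycling conditions.
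5. Set thresholds with the help of the blanks. For each locus, divide the number of negative wells by the number of valid wells to obtain q. Mean copies per well is −ln(q).
6. Divide by the volume of one well, about 0.006 µL here, using the calibrated value if you have it. Multiply by 4 for dilution into the reaction, by any earlier dilution factor, and by 1,000 to obtain copies per mL.
7. Check that two dilutions give matching corrected values. A higher answer from the more dilute sample suggests inhibition by spent medium.
8. Plot both loci against time, alongside optical density, and show the variation among independent cultures.

Expect mostly single positives at low occupancy, since fragmentation separates distant loci. Double positives here reflect chance sharing or long fragments, so include them in the total for each locus.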